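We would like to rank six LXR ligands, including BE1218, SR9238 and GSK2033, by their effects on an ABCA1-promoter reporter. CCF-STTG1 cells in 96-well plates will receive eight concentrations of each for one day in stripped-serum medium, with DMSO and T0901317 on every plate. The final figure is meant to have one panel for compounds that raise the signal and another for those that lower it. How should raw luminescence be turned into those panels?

Place each ligand by the sign of its change from vehicle on your own plates, whatever its published class.

To see why, note that vehicle wells already give a signal V from basal promoter activity. A ligand adds a change d, so its wells read C = V + d, where d can be positive or negative. Subtracting V isolates d. Dividing by the span up to the T0901317 maximum, T, cancels the plate's overall brightness:

Response = 100 × (C − V)/(T − V).

Suppose V is 2,000 and T is 10,000. A plateau of 4,400 would score +30, a partial agonist, and one of 1,200 would score −10, a suppressor. Pooling them would give +10 and conceal the suppression.

Sorting by label invites that error. BE1218, SR9238 and GSK2033 are all biphenyl sulfones described as inverse agonists, but in this assay d is positive for BE1218 and negative for the other two. SRC1 recruitment to LXRβ, which BE1218 alone of the three produces, is useful supporting evidence. Put positive plateaus in one panel and negative ones in the other, and rank by size within each.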